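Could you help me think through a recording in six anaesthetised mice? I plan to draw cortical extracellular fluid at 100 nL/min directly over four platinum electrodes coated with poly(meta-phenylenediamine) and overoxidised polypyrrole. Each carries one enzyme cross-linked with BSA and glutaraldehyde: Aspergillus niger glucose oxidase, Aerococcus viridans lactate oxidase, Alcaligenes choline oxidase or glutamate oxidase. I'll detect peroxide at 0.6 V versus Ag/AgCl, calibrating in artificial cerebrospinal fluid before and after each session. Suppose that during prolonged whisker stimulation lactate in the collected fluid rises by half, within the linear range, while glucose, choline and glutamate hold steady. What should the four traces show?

The lactate trace should rise to about 1.5 times its blank-corrected baseline, after a short transit delay, while the glucose, choline and glutamate traces stay essentially flat.

Could the oxidases be responding to similar molecules? To distort this result, an alternative substrate would have to be oxidised appreciably and also change during stimulation. Lactate is not a meaningful substrate for the other three enzymes, and pyruvate, which may rise with it, is lactate oxidase's product. Known side substrates, such as other sugars for glucose oxidase or betaine aldehyde for choline oxidase, are too scarce or too slowly oxidised to matter here. Within the linear range, the extra lactate simply gives proportionally more current.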